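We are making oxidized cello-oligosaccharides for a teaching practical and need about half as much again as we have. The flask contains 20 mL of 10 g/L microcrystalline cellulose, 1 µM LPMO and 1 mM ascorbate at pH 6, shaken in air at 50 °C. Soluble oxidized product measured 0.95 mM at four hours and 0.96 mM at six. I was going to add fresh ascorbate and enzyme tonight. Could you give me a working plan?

A hasty estimate of tomorrow's yield would count today's product as new or overlook the volume you add, so keep a baseline sample and work in micromoles. Your choice of additions is sound.

Extra ascorbate can be counterproductive when an LPMO dies with reductant still available. That possibility arises when product levels off at perhaps a fifth to a half of the starting ascorbate. You have 0.96 mM product from 1 mM ascorbate. Since each cleavage costs about one ascorbate, essentially the whole supply is accounted for, and any oxidized sites on the solid strengthen that conclusion. Go ahead and replenish it.

1. Mix the flask, remove a small baseline sample and filter it. Record the remaining volume. You currently have about 19 µmol of soluble product, so your target is about 29 µmol.
2. Prepare fresh 100 mM ascorbate and add 200 µL. This supplies 20 µmol and restores roughly 1 mM.
3. Add 20 nmol of copper-loaded LPMO, free of excess copper, to repeat the original 1 µM dose. This covers any activity lost during the day.
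4. Record the new volume and continue shaking at 50 °C for about 20 hours. Provide ample air space and limit evaporation.
5. Filter a sample. Digest it and the baseline with endoglucanase, then quantify the oxidized dimers and trimers chromatographically against the same standards.
6. Multiply each concentration by the corresponding reaction volume, and subtract the baseline amount from the final amount to obtain the gain.
7. If the total has reached your target, filter the whole batch and freeze the filtrate for the class.

The new ascorbate can support at most about 20 µmol of additional product, and you need about 10 µmol. Side reactions and declining access to the cellulose may make the second round less efficient, so confirm the total before dividing it into student portions.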